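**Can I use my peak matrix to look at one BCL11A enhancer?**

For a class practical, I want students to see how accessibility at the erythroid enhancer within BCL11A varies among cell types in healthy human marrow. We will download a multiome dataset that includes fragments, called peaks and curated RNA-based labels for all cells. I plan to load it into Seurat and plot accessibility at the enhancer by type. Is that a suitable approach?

**Best answer:** Yes. The time to prefer gene activity, or accessibility summed by gene, is when transferring RNA labels to ATAC cells through a multiome bridge. In healthy human marrow, peaks produce more broad cell type mistakes in that task. Your download already includes the labels, and summing across BCL11A would blend the enhancer with the promoter and every other open site in the gene. Group the cells by their existing labels, normalize for depth and cell number, and have the students plot the enhancer's peaks beside coverage tracks.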